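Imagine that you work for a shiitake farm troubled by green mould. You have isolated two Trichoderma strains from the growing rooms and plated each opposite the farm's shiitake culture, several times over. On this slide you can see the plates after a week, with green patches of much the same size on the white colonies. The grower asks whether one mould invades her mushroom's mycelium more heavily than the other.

You cannot tell by looking, any more than a map tells you a lake's depth. Trichoderma may grow thicker on the same patch, or slip under its host along the agar.

So take the whole shiitake colony, top to bottom, mould included. Weigh it, grind it and extract a weighed portion. Use absolute qPCR, with Trichoderma-specific primers for a single-copy gene, and read the copies off a standard curve. Multiply by your dilution, by eluate volume over template volume, and by harvested mass over extracted mass. Compare those totals on a log scale across replicate plates, and then answer her.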